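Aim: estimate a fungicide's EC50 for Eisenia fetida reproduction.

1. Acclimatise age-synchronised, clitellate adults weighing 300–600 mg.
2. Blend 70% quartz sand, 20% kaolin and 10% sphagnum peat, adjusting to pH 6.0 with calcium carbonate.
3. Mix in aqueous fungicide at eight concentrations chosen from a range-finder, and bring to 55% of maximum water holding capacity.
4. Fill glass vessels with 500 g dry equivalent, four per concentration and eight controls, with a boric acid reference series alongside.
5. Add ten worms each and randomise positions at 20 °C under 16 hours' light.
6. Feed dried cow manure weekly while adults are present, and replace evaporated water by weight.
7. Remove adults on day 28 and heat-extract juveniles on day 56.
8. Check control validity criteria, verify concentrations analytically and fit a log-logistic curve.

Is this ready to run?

Let's start with whether the worms get the exposure we think they do. Peat binds many fungicides, so ten percent could give a higher EC50 than a leaner soil would. That affects extrapolation to the field, but the estimate remains meaningful for this defined soil. The compound could also mix unevenly or degrade over eight weeks. Blending it in with water helps distribute it, glass limits losses to the walls, and the chemical analysis tells us whether the nominal concentrations are fair to use.

Next we ask whether the timing captures reproduction. Clitellate adults can lay throughout the first four weeks, and cocoons take roughly three to four weeks to hatch at 20 °C, so most should have hatched by day 56. Removing the adults prevents further laying, provided the cocoons return with the soil, as they normally do. The hatchlings need food, but their demand is small, and weekly feeding through day 28 leaves a last ration for them. Continuing to add manure would mainly encourage mould.

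Could the count mislead us? Heat extraction depends on movement, so sluggish juveniles at high doses might be missed. However, those doses should yield few juveniles anyway, and we have no sign that this compound immobilises survivors near the midpoint. Adult deaths could also reduce offspring numbers, but the range-finder guides us towards sublethal doses, and we will see any losses on day 28.

Finally, the soil itself could suppress breeding, though pH 6.0 and this moisture level suit the species, and watering by weight prevents drying. The control criteria will expose poor reproduction, while boric acid checks the culture's sensitivity. Aqueous dosing needs no solvent control, and eight concentrations should bracket the midpoint.

None of these risks looks large enough to justify altering the protocol, so we should go ahead as planned. I am fairly confident it will give a usable reproduction EC50 for this soil, provided the controls pass.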